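Crosslinking is meant to fasten a protein to its partners so that they can be captured together. Yet standard doses of the crosslinker DSP send most of a fragment of the protein FMRP into the debris pellet, probably by building oversized networks. It is thrown out before capture begins.

Similarly, mouse intestine cultured overnight drops its villi, the projections of its lining, into the medium. These can hold the whole detectable response to a stimulus, leaving the harvested tissue apparently indifferent. In both cases, handling manufactures an absence.

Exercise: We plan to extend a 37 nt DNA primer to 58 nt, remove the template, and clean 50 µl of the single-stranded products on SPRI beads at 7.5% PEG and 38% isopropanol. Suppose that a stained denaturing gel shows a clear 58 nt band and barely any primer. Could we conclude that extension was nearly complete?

Solution: The inference rests on something being missing after a fraction has been discarded, so selective removal could explain it. The supernatant is our pellet or culture medium, and unused primer collects there. These conditions retain roughly 40% of a 58-mer but only 4% of a 37-mer. Half conversion would look like about 90%, so the conclusion is unsupported.

Intermediate isopropanol concentrations separate strands about 20 nt apart: half recovery needs around 39% for this product but 48% for this primer. To measure both, use at least 51%, adding 163 µl of beads (20% PEG, 2.5 M NaCl) and 222 µl of isopropanol. Correct for each strand's recovery, measured alone, and run an uncleaned aliquot alongside.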